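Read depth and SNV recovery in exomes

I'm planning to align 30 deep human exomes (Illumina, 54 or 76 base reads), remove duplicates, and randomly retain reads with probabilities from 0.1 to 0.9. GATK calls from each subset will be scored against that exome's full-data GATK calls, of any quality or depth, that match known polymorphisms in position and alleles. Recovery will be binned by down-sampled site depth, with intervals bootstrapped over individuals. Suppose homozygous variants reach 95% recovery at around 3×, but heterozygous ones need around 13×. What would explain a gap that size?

At a homozygous variant site, essentially every read carries the alternative allele. Two or three good reads agreeing on the same change are hard to explain by sequencing error, so about 3× is enough.

At a heterozygous site, each read has only about a 50% chance of carrying that allele. At 3×, you see no alternative reads one time in eight, and at most one half the time. If the caller needs roughly three alternative reads, binomial sampling supplies them about 86% of the time at 8× and 95% at 10×. Capture and short-read alignment slightly favour the reference, and an alternative fraction near 45%, plus a few poor bases, moves the requirement to roughly 12–13×.

Could scoring GATK against its own full-data calls create the gap? That would require many false heterozygotes in the benchmark, but these exomes are deep, and random errors seldom match a known polymorphism in both position and allele. Sites still at 10–13× after thinning generally had ample reads originally. Variants missed even at full depth are excluded, so recovery is relative to deep sequencing, but that does not generate a difference which sampling alone already predicts.

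The gap is explained by random sampling of the two alleles. A heterozygote needs twice the depth to supply the same variant evidence on average, and about twice that again to supply it 95% of the time.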